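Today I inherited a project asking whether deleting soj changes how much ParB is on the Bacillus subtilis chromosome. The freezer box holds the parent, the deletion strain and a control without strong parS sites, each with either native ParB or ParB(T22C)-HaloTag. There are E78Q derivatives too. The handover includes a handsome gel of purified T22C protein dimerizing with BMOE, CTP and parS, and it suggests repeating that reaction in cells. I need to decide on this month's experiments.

A gate cross-link records the conformation ParB is in now, and a state needed for loading does not have to last afterwards. In cells, much of the ParB gathered around parS apparently has an open gate, presumably because hydrolysis is faster than closure. I should therefore expect hardly any T22C dimer even in the parent. Two nearly empty dimer positions would tell me nothing about the effect of soj on binding.

Could the E78Q strains save the idea? They would give me strong bands, but that protein closes largely without parS, and closed clamps collect off DNA as well. It also spreads more widely and occupies parS less. I would be overstating the loading of a protein whose distribution I had already altered.

So I will measure association itself.

First, I will do ChIP-qPCR with anti-ParB serum on the three strains with native ParB. That preserves hydrolysis and avoids a tag that might lower enrichment.

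Second, I will divide recovered DNA by input DNA at every parS site, on its flanks and at a distant locus. The control without strong sites will set my baseline.

Third, I will get totals from ChIP-seq, with a spike-in if I can. I will look at the profiles, draw windows wide enough to contain each enriched region in both strains, subtract background and integrate. A shorter peak might only mean wider spreading. The ratio of deletion to parent will be my relative occupancy.

Fourth, I will image fluorescent ParB and see whether the fraction in foci moves in the same direction.

BMOE can wait until someone asks about gate state. In that case I would begin with the parent and the parS control, adding E279C to distinguish an open gate from a failed reaction, and go further only if those two extremes differed.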